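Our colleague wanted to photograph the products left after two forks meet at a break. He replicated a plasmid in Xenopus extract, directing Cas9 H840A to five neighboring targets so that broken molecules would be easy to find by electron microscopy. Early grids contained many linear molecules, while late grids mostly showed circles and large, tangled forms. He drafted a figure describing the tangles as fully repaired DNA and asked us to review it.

The five neighboring Cas9 targets are what should catch the eye. They make breaks plentiful, but they can also prevent synthesis across the broken region from finishing. Broken daughters still turn into high-molecular-weight material under these conditions, so the micrographs cannot support the caption. Obstruction by bound Cas9 is the likely explanation, though it has not been established.

Because he needs abundant breaks and has no special interest in Cas9, he should switch to purified nicked DNA. The design places five Nb.BsmI sites between six tet operators, with one nick every 23 bp along a single strand. He should nick it in vitro, gel-purify the circles to remove the enzyme, bind Tet repressor for an hour, and replicate in extract that also contains repressor. Ligation is inhibited while forks still advance, so nearly every plasmid should suffer a collapse that can be repaired. A reaction lacking repressor gives the unbroken reference.

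Before preparing more grids, he should verify completion in parallel radiolabeled reactions. An early undigested gel provides linear and circular monomer signals, L and C, from which the collapsed fraction is f = 2L/(L + C). At around two hours he should purify by phenol–chloroform, since a column would discard the very products he wants. He should then digest, take the ratio of the array fragment to a control fragment, and scale it to the unbroken reference. Slightly short fragments belong in the total because repeats are often lost. Only a signal above 1 − f/2, with replication efficiency taken into account, demonstrates completion. Even then, the caption should not imply error-free repair.

Trimming the Cas9 array to two or three targets is an untested compromise. If he keeps Cas9, he should use one target, a nuclease-dead control and roughly six replicates, and accept a longer search on each grid.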